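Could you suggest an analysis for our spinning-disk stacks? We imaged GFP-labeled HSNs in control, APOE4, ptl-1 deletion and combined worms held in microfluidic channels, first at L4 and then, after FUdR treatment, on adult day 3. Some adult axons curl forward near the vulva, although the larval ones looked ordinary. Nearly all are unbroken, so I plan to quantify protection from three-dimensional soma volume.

Those curls appeared after L4, which argues against faulty guidance and makes them your likely signal. Soma volume is confounded because ptl-1 deletion itself enlarges the apparent cell body.

Blind the stacks and use a consistent lateral view. Count proximal axons with anterior hooks, extra right angles or atypical diagonals, accepting straight ventral and single anterior-to-ventral bends. Compare abnormal fractions on day 3 by chi-squared test. List beading, blebbing and loss separately, verifying loss without GFP. Since this scoring comes from one laboratory's epifluorescence work, check it against bagging in fertile siblings.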